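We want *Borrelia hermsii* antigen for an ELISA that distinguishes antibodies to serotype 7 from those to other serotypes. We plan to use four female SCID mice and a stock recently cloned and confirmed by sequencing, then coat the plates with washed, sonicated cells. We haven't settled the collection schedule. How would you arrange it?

A mislabelled stock is the usual fear, but your sequencing answers that.

My concern is the interval between verifying a clone and using its descendants. A population that generates variants by itself goes on doing so when nothing attacks the parent type. Your mice lack antibodies, but the spirochetes still undergo gene conversion, so other Vmp proteins could reach your plates and make sera against other serotypes score as positive for 7.

Expect most cultures to be detectably mixed by day 10. The evidence is thin, and nobody knows why mixing exceeds what switching rates predict, but I would collect as early as yield permits.

Save inoculum DNA, and choose the day by typing serial samples in a pilot. Start at day 3, remembering that undetectable switching on that day is known only from immunocompetent mice. Keep outgrowth short. Amplify the vmp expression locus from each culture, compare cut and uncut products with the inoculum's, and inspect the traces for double peaks. Pool only cultures that meet your purity requirement, and confirm the protein by immunoblot.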